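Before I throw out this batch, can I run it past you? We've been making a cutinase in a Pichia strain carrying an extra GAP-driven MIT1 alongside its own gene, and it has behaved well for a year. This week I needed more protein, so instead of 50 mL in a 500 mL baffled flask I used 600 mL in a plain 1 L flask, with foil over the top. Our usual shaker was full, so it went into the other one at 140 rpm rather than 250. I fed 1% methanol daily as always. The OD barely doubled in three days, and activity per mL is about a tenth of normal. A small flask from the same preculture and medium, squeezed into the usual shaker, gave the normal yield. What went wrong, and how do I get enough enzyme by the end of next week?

The culture almost certainly ran short of oxygen. Methanol use demands a lot, and an overfilled, unbaffled flask at 140 rpm supplies very little. Unused methanol probably built up too. Your small flask clears the strain and medium.

- Start a fresh preculture today and book the usual shaker at 250 rpm.
- Run twelve 500 mL baffled flasks at 50 mL each, or three baffled 2 L flasks at 200 mL, with breathable closures and your normal feed. That should take five or six days, leaving time to purify.
- Spin down this batch and keep the supernatant. It holds about one normal small flask's worth of enzyme, which you can concentrate as a backup.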